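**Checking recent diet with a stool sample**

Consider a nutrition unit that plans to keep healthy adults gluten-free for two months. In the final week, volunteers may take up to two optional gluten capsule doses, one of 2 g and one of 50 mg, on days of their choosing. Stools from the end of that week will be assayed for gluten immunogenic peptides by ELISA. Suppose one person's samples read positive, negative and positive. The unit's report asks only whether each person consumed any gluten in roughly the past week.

Take the positive results at face value. The peptides come from ingested gluten, and they usually appear in stool after about a day and fade within a few days, with a minority of people still positive at about a week. That span matches the period in the report.

More care is needed when a positive has to be assigned to one of several doses. After 2 g, excretion is often intermittent and occasionally resumes after several negative days, at a level resembling that from a new 50 mg dose. An investigator estimating detection of the later dose cannot treat the gap as washout. If that dose's only positives fell within about eight days of the 2 g, they would be recorded as "indeterminate, possible carryover".

The unit is making no such assignment. The last positive might come from the large dose, the small dose or an unnoticed biscuit, and each gives the same answer to its question. The negative sample in the middle does not cancel its neighbours. Report that this person consumed gluten in roughly the past week.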